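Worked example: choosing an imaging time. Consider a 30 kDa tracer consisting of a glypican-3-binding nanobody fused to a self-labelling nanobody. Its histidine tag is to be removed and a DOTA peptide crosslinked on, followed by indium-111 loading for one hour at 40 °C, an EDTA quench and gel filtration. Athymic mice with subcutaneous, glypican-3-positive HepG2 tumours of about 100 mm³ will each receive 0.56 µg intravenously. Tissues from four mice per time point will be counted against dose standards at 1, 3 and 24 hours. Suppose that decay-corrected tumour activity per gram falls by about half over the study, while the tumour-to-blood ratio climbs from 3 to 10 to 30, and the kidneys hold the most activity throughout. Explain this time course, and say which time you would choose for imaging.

Let's start with the arithmetic. If tumour activity halves while the tumour-to-blood ratio rises tenfold, blood activity must fall about twentyfold. That suits a 30 kDa protein with no Fc, which is filtered quickly while bound tracer stays behind. Proximal tubules reabsorb the filtered protein and trap its indium-DOTA fragments, so we expect hot kidneys even without the histidine tag.

Now suppose our interpretation proved wrong although the dose standards counted perfectly. What could they have missed? A counter cannot tell us why indium is in a tumour, and leaky vessels admit protein regardless of glypican-3. But passive exchange alone should give tumour levels around or below those in blood early on, followed by substantial washout. To explain our numbers, it would have to give three times the blood level at one hour and retain half of that for a day. That is unlikely for a small, rapidly cleared protein, whereas binding of a dose of only about 19 pmol explains it readily. A blocked group or nonbinding tracer would measure the probably small passive share.

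Going back another step, could the indium have been loosely attached and passed to transferrin? We would then expect lingering blood activity and more liver and marrow uptake. EDTA and gel filtration remove loose metal, DOTA holds indium tightly, and the falling blood level with dominant kidneys gives us little reason to suspect this.

So we read the time course as target retention against renal clearance, and we choose 24 hours for imaging. Indium-111 has a 2.8-day half-life, leaving about 78% at that point. Including washout, we keep roughly 40% of the one-hour tumour counts for ten times the contrast against blood, and can lengthen the acquisition to compensate. Three hours is a reasonable fallback if counts are limiting or we need a same-day scan, and the kidneys will be bright either way.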